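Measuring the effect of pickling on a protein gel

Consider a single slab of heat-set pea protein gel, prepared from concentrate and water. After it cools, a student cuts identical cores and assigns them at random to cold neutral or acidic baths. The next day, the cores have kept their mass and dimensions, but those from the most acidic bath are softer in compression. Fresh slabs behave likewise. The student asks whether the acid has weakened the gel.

Acid complicates hardness readings when it is added before setting, because a weakly gelled suspension can hold bubbles that heat merges into voids. Here the acid arrived after the gel had set and cooled. Any voids were already present and were shared among treatments at random, so the ordinary interpretation stands. Average hardness for each bath within each slab, subtract the neutral value from the acidic value, and report the mean difference across slabs with its confidence interval. A clear decrease shows that the acid bath weakened the gel.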